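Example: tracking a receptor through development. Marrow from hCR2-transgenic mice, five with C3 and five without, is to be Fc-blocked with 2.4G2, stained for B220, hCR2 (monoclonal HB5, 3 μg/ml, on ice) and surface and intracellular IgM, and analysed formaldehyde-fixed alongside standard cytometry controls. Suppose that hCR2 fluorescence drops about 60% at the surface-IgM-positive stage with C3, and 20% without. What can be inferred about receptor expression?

The first thing I would consider is whether lower fluorescence could mean hidden receptor. Human CR2 binds mouse C3 fragments, so ligand could occupy it in the C3-sufficient animals just as the cells acquire surface IgM. To explain your result, that would have to block about half of the staining otherwise remaining, since you retain 40% with C3 and 80% without. However, C3d binds the two outermost domains, SCR1 and SCR2, whereas HB5 recognises the SCR3 to SCR4 region and is not itself an effective blocker of ligand binding. Masking would be a serious concern with an antibody against the ligand site, but an effect that large is unlikely with HB5.

The handling offers little alternative explanation. Staining on ice limits antibody-driven internalisation, 2.4G2 reduces Fc receptor binding, and fixation is common to both genotypes. With hCR2 stained before permeabilisation, you are measuring the surface pool. Smaller cells can carry less receptor, but that would need to be a large, C3-dependent size change to account for the gap.

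The remaining caution is that you are comparing populations at successive stages. C3 could lower the receptor on individual cells, or it could favour the loss of cells expressing the most hCR2. The surface-IgM-positive gate may also contain differing proportions of recirculating mature cells, which you can examine by separating B220-low from B220-high cells. These possibilities affect the mechanism, while the measured population still has less receptor per cell.

You can reasonably infer that surface hCR2 really falls at the surface-IgM-positive stage and that most of the fall depends on C3. Relative to the preceding stage, cells retain about half as much with C3 as without, and the 20% drop in deficient mice suggests a smaller C3-independent component. Ligand-driven downregulation fits, although these data do not distinguish internalisation, shedding, reduced synthesis or selection.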